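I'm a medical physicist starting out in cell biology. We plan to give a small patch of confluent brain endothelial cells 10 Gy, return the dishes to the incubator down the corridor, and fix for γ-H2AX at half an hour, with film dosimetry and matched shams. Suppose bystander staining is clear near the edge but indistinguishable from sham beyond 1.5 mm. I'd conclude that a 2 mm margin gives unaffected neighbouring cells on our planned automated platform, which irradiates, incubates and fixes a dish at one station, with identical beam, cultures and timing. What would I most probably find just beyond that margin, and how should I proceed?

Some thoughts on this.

The margin transfers only if whatever sets the range of staining is the same in both arrangements. Scatter and penumbra could imitate a bystander response near the edge, but film measures these, and the beam is unchanged. Handling stress could raise γ-H2AX, but matched shams account for it as a source of the edge signal. Transmission through gap junctions should also be similar in identical confluent cultures.

The absence of staining farther out is less secure. Irradiated cells can release soluble signals, and carrying a dish down a corridor sloshes the medium. Material released early from a small patch is then diluted into the whole volume, possibly below the concentration that produces a response. Shams cannot reveal this, because they have no irradiated source. The 1.5 mm boundary could therefore partly reflect the walk to the incubator.

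At a single station, that material would stay concentrated near the monolayer and spread outward. A small molecule with a diffusion coefficient near 0.001 square millimetres per second travels a typical lateral distance of 2 to 3 mm in half an hour, whereas a small protein travels around 1 mm or less. Gentle thermal convection could carry either farther without mixing it thoroughly. A 2 mm margin thus lies within reach of a reasonably stable mediator, although a purely junctional or very short-lived signal would show little change.

The expectation, held with moderate confidence, is a modest excess of γ-H2AX just beyond 2 mm, fading with distance and perhaps lopsided if the medium drifts. Those cells should not yet be called unaffected. The margin should be set by mapping staining against distance on the platform itself, out to the dish periphery, with dishes unmoved until fixation and shams processed at the same station.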